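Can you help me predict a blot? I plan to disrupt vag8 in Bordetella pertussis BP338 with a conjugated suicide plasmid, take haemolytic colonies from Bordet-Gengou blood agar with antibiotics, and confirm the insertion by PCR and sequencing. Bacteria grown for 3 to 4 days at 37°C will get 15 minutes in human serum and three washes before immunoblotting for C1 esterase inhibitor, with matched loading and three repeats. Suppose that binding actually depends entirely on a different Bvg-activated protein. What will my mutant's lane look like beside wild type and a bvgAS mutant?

If another protein does all the binding, we can lose the band only by disturbing that protein while making the mutant. One route is picking a spontaneous Bvg-negative variant, which would pass PCR and sequencing of the insertion yet bind nothing. However, we are choosing haemolytic colonies, and haemolysis depends on Bvg-activated adenylate cyclase toxin, so that screen already rejects such variants. They would have to take over most of the culture afterwards to erase the band, which is unlikely with minimal passage. Growth on Bordet-Gengou at 37°C also favours the active state, and we can see whether haemolysis persists at harvest.

A second route is a polar effect from the integrated plasmid. That would require the true binding protein, or something it needs, to be encoded downstream in the same transcript, and nothing here suggests that arrangement.

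So we should see a C1 esterase inhibitor band in the vag8 mutant lane at about wild-type intensity, near 100 kDa, while the bvgAS mutant lane shows little or none. That pattern would correctly tell us that binding needs Bvg but does not need Vag8.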